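Simplifying an experiment can remove the very thing that a molecule responds to. In skin, pigment cells receive a hormone from their neighbours. Grown alone, they receive none, so a substance that boosts the hormone's effect appears useless until a little is added back. Any activity that depends on an outside prompt can disappear this way.

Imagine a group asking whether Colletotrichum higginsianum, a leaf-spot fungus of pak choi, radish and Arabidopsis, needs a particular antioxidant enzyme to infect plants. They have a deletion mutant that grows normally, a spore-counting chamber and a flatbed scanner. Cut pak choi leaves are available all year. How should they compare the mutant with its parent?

The tempting choice is one isolated tissue, yet equipment for meeting a challenge shows its value only when that challenge arrives. The enzyme is like the booster, and the prompt is the burst of oxidants with which plants attack invaders. If cut leaves supply too little, the group could wrongly declare the enzyme irrelevant.

For this fungus, that is a suspicion to test. It has a precedent in grey mould, Botrytis cinerea, whose detoxification mutants can look almost normal on detached tomato leaves and impaired on attached leaves of other plants. Differences in the burst are a possible, unproven explanation.

A leaf's defences cannot be dosed as neatly as a hormone, so the group should test attached leaves of all three hosts in parallel, alongside cut pak choi, in three runs. A strain-by-host interaction will test whether the mutant's handicap varies between plants. They should then compare ordinary Arabidopsis with a line impaired in the burst enzyme RBOHD. If host oxidants explain the handicap, the mutant should gain proportionally more than its parent on those plants.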